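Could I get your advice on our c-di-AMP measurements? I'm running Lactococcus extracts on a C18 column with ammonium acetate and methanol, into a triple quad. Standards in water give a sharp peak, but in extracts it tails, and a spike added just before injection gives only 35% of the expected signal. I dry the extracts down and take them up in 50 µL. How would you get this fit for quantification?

Start by diluting the extract and adding an isotope-labelled internal standard. Your spike bypasses extraction, so its low signal points to ion suppression, and concentrated salts and metabolites would also explain the tailing.

Run extract neat and diluted fivefold and tenfold, each with and without the same final spike concentration, and compare peak areas. If shape and spike response recover, use the greatest dilution that keeps your lowest samples quantifiable. Reconstitute in starting mobile phase, since extra methanol distorts early peaks, then spin hard and inject 2 to 5 µL.

If suppression persists, hold at about 2% methanol for two minutes on an aqueous-compatible C18, divert the salt front to waste and flatten the gradient. If dilution costs too much sensitivity, clean up by weak anion exchange SPE, eluting with ammonia in methanol. Tailing that survives cleanup suggests metal interactions or fouling, so replace the guard and consider an inert column.

Add the 13C/15N-labelled c-di-AMP with the extraction solvent so it corrects for both losses and suppression. If you can't get it, use standard addition for each strain and condition. Before running real samples, check that low and high spikes added before extraction read within about 15% of expected. Extract equal biomass throughout, because otherwise differences in suppression can look like biology.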